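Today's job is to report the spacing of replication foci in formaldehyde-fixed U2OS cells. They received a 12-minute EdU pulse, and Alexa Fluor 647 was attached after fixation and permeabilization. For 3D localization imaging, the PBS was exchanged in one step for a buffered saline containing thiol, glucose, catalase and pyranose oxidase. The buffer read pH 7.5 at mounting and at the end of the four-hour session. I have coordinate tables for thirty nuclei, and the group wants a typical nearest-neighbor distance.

A one-step exchange makes me ask whether the nuclei kept their size. Fixed nuclei can lose around 40% of their volume when moved abruptly to about pH 3.6, as may be done to make DNA dyes flash. For that kind of imaging, I would let glucose oxidase lower the pH on the sample over several hours.

These cells, though, stayed at pH 7.5 throughout. Pyranose oxidase removes oxygen without acidifying the buffer, and the final reading agrees with that. There was no acid step to cause the shrinkage, so I can analyze the coordinates in the ordinary way.

1. I will confirm the pixel size and axial calibration, then correct stage drift in each recording.
2. I will discard poor fits using the same photon and precision criteria for all nuclei, and merge detections of one molecule in consecutive frames.
3. I will group the localizations into foci with one set of clustering parameters, inspecting overlays for foci that have been split or joined.
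4. I will calculate each centroid and its distance to every other centroid in that nucleus as d = √(Δx² + Δy² + Δz²). The smallest value is its nearest-neighbor distance. If a focus lies closer to the limit of the imaged region than to its nearest neighbor, I will flag it, since its true neighbor could be out of view.
5. I will take the median for each nucleus and summarize those thirty medians, listing focus counts alongside them because missed foci lengthen apparent spacing.
6. I will repeat the calculation with slightly different clustering settings to see how much the answer depends on them.

The distances go into the report as measured, with the fixation and buffer stated. Enlarging them to compensate for acid shrinkage would introduce an error, and there is no reason to repeat the imaging.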